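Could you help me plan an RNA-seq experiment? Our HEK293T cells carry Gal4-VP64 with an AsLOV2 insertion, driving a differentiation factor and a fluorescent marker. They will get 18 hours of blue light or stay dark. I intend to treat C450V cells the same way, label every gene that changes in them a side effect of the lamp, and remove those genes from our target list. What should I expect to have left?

Before sequencing, check that your control holds still under those 18 hours of light. In this kind of switch, C450V can change expression roughly twentyfold after overnight illumination. Your differentiation factor would then change in the control too, so expect your filter to risk discarding real targets, perhaps the strongest ones.

Make Q513L, a dark mimic that stays unresponsive in this setting. Results with these mutants differ between labs, so run a marker pilot with Q513L, C450V, the parent switch and Gal4-VP64 without the insertion, each lit and dark. Use the lamp settings planned for sequencing, keep the marker unsaturated, and subtract autofluorescence.

A usable mutant has a dark/light ratio near one and matches the parent's absolute dark output. Flatness alone could mean an inactive protein. If your parent is off in darkness, confirm that the mutant is expressed as well.

Build your filter from whichever mutant passes. If neither does, treat neither as locked, and use the insertion-free cells to identify lamp effects.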